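When isolating glial progenitors from embryonic rat dorsal telencephalon, it is unsafe to treat the product of the spinal cord sort, A2B5+/PSA-NCAM−, as pure. A subset of neurons in this tissue also carries A2B5, so their presence is not simply carryover of A2B5-negative cells. Even at E15, the best age for isolation, expect roughly three quarters of the sorted cells to express the neuronal marker βIII-tubulin.

A week of selective culture reduces that majority to a level undetectable by staining. Use this procedure:

1. Magnetically isolate A2B5+/PSA-NCAM− cells from E15 dorsal telencephalon.
2. Plate on fibronectin/laminin in DMEM-F12 with Bottenstein–Sato additives and 10 ng/mL bFGF.
3. Grow for seven days, passaging twice.
4. Stain an aliquot to confirm loss of βIII-tubulin and retention of A2B5, nestin and Sox2.
5. For a workable test of glial restriction, replate in bFGF for two days, then differentiate parallel cultures for six days. Use 2% FBS for GFAP+ astrocytes, and 1 ng/mL PDGF-AA with 49 nM T3 and 45 nM T4 for GalC+ oligodendrocytes. In 10 ng/mL NT-3 with 100 nM retinoic acid, expect no neurons, and include freshly isolated, unsorted cells as the positive control.

The neurons survive poorly in this bFGF medium, whereas substituting PDGF-AA preserves them. They also adhere less well to the coating, an observation from bench experience rather than an assay. Because neurons do not divide, overgrowth by progenitors may contribute too. The procedure works whichever of these effects dominates.

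If your system differs, stain a freshly sorted aliquot for βIII-tubulin, and use selective culture unless neurons are rare. If neurons remain on day seven, another passage is the first thing to try.

The marker overlap occurs in Sprague Dawley rat dorsal telencephalon from E13 to E20, and the culture method also yields glia-producing cells from E15 ventral telencephalon. None of this challenges the sort in spinal cord. Other species and substrates are untested, so treat purity there as unknown until stained. The product is a culture-selected population, so for questions about the in vivo state, pilot single-cell sequencing or sorting of fixed βIII-tubulin-negative cells.

By default, follow the sort with seven days in bFGF on fibronectin/laminin and two passages before treating the cells as glial progenitors.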